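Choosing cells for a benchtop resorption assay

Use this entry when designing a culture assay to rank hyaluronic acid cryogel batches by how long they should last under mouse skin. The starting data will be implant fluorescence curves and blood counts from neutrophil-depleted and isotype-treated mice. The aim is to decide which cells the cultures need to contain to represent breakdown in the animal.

The usual shortcut is to omit neutrophils if depletion leaves degradation unchanged. However, implants can retain neutrophils when blood has almost none.

1. Count them in and around both groups' implants on day 1 and near the control half-life. Stain intracellular Ly6G, since treatment conceals surface Ly6G.
2. Follow gels in gp91phox-deficient hosts, because stalling reveals oxidase dependence.
3. Track degradation after irradiation and marrow transplantation, to see whether it starts as cells return.
4. Credit neither lineage from steps 2 and 3, which also affect macrophages. If neutrophils survived depletion, include both cell types in the assay.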